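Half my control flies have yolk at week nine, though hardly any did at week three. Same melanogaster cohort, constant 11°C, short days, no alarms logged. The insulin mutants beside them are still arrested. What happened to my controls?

Most likely nothing went wrong, and your controls have come out of dormancy on their own. Arrest in melanogaster is shallow. At 11°C it tends to be deepest near three weeks, and around half the females can have yolk by six to nine weeks without any change in conditions. Insulin signalling probably promotes that restart, so the mutants staying arrested fits, and could be your interesting result.

Mild warming is the other possibility worth checking. A degree or two near a lamp or door, or time on the bench during food changes, can encourage yolk without triggering an alarm. The mutants can't rule this out, because they may not respond anyway. Put a logger in a vial beside the flies for a few days and look at your scores by vial. Yolk throughout suggests spontaneous escape, whereas clustering by position or handling suggests warmth, which you can fix by rotating racks and transferring into chilled vials.

Now move some remaining mutants to 25°C and dissect after five to seven days, ideally alongside mutants never chilled. Keep some for two weeks or more, as recovery can be slow after long cold. Strong insulin mutants can fail to make yolk at any temperature, so they need to recover before you call this prolonged dormancy.

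Next time, dissect about 40 females per genotype at weeks three, five, seven and nine, using controls of matched background and recording deaths. If you just need reliably arrested controls, stay near three weeks, since yolk is often present in the first fortnight too. Recheck that window if you change background.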